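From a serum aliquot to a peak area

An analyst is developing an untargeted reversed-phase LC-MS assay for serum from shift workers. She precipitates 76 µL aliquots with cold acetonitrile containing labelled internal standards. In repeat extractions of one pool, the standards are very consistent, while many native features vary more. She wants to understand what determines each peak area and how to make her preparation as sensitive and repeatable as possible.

Write peak area as A = k × n × r, where k is instrument response, n is the amount present and r is the fraction recovered. Suppose a fraction b stays bound to precipitating protein. Then r is roughly 1 − b, so binding lowers A, and tube-to-tube differences in b add scatter. Standards delivered in solvent have not equilibrated with protein and may miss this loss.

It follows that b must be reduced before precipitation. Acidifying the finished extract cannot retrieve discarded material. Acid given first may release it, although this mechanism is unproven.

The dose is empirical: 1% (v/v) formic acid in the sample. Less is insufficient, and up to 5% gives nothing more. Adding volume v of S% stock to volume V requires Sv/(V + v) = 1, so v = V/(S − 1).

For 76 µL, add 4 µL of 20% acid, vortex, and ice briefly. Add 320 µL of cold acetonitrile, vortex, chill and centrifuge. Expect larger areas in both polarities and less scatter mainly in positive mode. Verify this with five or more pool replicates each way.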